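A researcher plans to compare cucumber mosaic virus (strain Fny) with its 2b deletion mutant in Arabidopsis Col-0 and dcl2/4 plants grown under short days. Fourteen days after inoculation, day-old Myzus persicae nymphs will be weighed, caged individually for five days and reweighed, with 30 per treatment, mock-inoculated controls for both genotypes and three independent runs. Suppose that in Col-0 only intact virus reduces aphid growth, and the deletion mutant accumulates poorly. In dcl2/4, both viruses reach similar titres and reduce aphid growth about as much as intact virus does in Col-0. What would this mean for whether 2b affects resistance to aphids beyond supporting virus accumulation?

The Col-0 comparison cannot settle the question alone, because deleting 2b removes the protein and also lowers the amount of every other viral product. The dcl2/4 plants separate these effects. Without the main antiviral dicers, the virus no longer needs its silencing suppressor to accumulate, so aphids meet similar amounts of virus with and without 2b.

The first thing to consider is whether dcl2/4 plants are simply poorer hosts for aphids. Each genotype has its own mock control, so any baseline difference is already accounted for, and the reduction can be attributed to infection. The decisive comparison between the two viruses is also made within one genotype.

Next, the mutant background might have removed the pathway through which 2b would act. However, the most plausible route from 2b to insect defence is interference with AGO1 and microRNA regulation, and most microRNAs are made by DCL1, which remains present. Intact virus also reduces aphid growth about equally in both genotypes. Equal size does not establish equal cause, though. Growth falls when aphids eat less and also when they feed normally on harmful sap. With the microRNA pathway present and fewer small interfering RNAs to occupy it, 2b might act differently in dcl2/4 than in Col-0. There is thus a risk that it changes the kind of resistance while leaving the weights alike, and nothing in this design would show that.

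Whether 2b does more than support accumulation would therefore remain unresolved. Electrical recordings of feeding and a second growth interval on healthy plants, with mocks for both genotypes, would separate the possibilities. Deterred aphids should ingest less and then recover, while poisoned ones should feed normally and stay slow. If the deletion mutant in dcl2/4 reproduces the mechanism of normal Col-0 infection, 2b is unnecessary as its trigger. If intact virus acts differently only in dcl2/4, that reveals a latent activity of 2b that weighing had hidden.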